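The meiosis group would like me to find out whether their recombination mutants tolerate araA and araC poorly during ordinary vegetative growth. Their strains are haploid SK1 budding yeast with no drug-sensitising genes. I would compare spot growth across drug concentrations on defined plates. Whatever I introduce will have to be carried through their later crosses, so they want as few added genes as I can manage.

The standard recipe would be hENT1 plus kinases, but it assumes that the cells need help importing the drugs. W303 on defined medium without thiamine needs none, as human adenosine kinase and deoxycytidine kinase are enough to sensitise it. SK1 is the same species, so I'll start with those two genes in a single integrated cassette and let the dose calibration show whether the design carries over.

I need three strains for that: untouched SK1, SK1 with the cassette, and a Pol δ proofreading mutant made from the latter. I'll spot threefold dilutions on thiamine-free plates containing all their required nutrients, with either DMSO or a series of about 10–400 μM of each drug, and track growth for five days.

If mutant and parent look alike throughout, I'll verify expression of both kinases, then see whether adding hENT1 helps on a repeat test. If some concentration holds back the mutant and spares the parent, I'll cross the cassette into the recombination mutants, blot for matching kinase levels, and score them at that concentration and one above it.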